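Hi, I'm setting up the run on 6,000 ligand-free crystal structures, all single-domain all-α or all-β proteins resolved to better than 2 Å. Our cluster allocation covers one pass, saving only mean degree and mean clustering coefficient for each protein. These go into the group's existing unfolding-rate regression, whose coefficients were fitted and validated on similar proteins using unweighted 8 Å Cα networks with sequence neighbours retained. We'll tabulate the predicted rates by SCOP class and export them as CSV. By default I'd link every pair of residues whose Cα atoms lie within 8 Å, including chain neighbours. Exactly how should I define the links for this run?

We are feeding two numbers into a regression with fixed coefficients, so those numbers need to mean what they meant during fitting. Let's see whether anything is large enough to justify changing the definition.

Chain neighbours are the obvious candidate, since they say little about tertiary packing. Consecutive Cα atoms are about 3.8 Å apart, and residues two apart also fall within 8 Å, so together they supply about four links per residue out of a typical ten or so. Dropping them would cut mean degree by roughly 40% and remove many triangles, shifting the clustering coefficient too. The regression was fitted with those contributions present, so removing them would bias the predictions. Weighting links, using heavy atoms or changing the cutoff would create the same kind of mismatch.

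Helices have more short-range contacts than strands, so could the definition distort our comparison of SCOP classes? That difference is real geometry, and the model was validated on similar proteins using the same networks. Coordinate error is also minor. At better than 2 Å resolution, well-ordered Cα positions are uncertain by a few tenths of an ångström at most, which flips only borderline contacts, in both directions, and largely averages out across a protein. With ligand-free, single-domain structures, we have no ligand nodes or domain boundaries to decide on.

The single pass is hardly a constraint. A 200-residue protein has about 20,000 pairs, giving roughly 120 million distances for the whole set, which is minutes of computing. The two saved means are all the regression needs.

The only substantial risk would come from departing from the training definition, so we should go ahead with the default. We use one node per residue and one undirected, unweighted link between every pair of distinct residues whose Cα atoms lie within 8 Å, including sequence neighbours.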